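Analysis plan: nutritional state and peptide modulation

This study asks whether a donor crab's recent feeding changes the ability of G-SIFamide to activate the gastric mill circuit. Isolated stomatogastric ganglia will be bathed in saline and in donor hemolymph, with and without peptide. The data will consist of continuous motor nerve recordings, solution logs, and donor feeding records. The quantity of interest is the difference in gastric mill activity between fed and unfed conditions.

**Allocation.** Each ganglion will be randomized to one feeding state, and only its first exposure to peptide in hemolymph will count. That exposure, like 10 μM peptide in saline, nearly abolishes subsequent gastric mill activation for hours. A paired design would therefore understate the second condition, and counterbalancing would shrink the contrast. Any 10 μM reference will use separate ganglia.

Apparent recovery will not qualify a later application. Pyloric acceleration and sometimes dorsal gastric (DG) bursting outlast desensitization, while 1 μM peptide in saline activates the rhythm too rarely to serve as a probe.

**Acquisition.** Donors will be bled one hour after a meal or after fasting for at least 24 hours. Desheathed ganglia will rest for 30 minutes once descending inputs are severed. All incubations will use a 300–500 μL petroleum jelly well, three exchanges, and identical handling to match warming. Saline and then 1 μM peptide in saline, which does not detectably desensitize, will precede 60–90 minutes of saline superfusion. Fresh, chilled hemolymph will follow, first alone and immediately afterward with newly added 1 μM peptide. Every incubation will last 15 minutes.

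**Scoring.** Four consecutive 200-second windows, beginning at 60 seconds, will be classed as rhythmic, irregular, or nonrhythmic. The rhythm is defined by recurring inferior cardiac (IC) bursts of at least one second, accompanied by pyloric interruptions and coordinated lateral gastric, anterior median, and DG activity. Strict alternation is unnecessary because DG timing varies.

**Inference.** Each ganglion will contribute its long IC burst count and its rhythmic windows divided by four. Groups will be compared by permuting ganglion labels, since windows within a recording are correlated. Responder status will be secondary because most ganglia may respond in either condition. Evidence for a feeding effect remains limited, so estimates will carry confidence intervals. Carryover will be assessed separately by washing and repeating the final incubation.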